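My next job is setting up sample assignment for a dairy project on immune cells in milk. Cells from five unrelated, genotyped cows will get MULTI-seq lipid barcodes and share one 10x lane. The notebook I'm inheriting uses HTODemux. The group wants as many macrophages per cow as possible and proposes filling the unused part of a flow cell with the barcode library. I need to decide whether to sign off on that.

Filling the flow cell assumes that extra reads are harmless at worst. I know that fails for lung tumour cells carrying CellPlex tags, where HTODemux and GMM-Demux, pushed past their best depth, throw out a growing number of single cells as doublets. I can't assume it carries over to milk cells with different lipid tags, but looking is cheap.

I'll ask for enough reads to reach roughly 100 tag counts per cell. Then I'll freeze the barcode list and run both HTODemux and deMULTIplex2 on a hundredth, a tenth, half and all of them. The droplets are identical throughout, so if HTODemux keeps finding doublets after deMULTIplex2 steadies, I'll suspect the calls. The cows' genotypes can arbitrate.

Before changing the notebook, I need to count the two-cow droplets deMULTIplex2 misses, since catching doublets isn't its particular strength, and the cells it leaves unassigned. I won't reach for hashedDrops or hashSolo, which can fail badly on those counts.

Milk might give noisy tags that reward more sequencing. I'll approve the modest run now, and a top-up only if agreement with genotypes is still improving at full depth.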